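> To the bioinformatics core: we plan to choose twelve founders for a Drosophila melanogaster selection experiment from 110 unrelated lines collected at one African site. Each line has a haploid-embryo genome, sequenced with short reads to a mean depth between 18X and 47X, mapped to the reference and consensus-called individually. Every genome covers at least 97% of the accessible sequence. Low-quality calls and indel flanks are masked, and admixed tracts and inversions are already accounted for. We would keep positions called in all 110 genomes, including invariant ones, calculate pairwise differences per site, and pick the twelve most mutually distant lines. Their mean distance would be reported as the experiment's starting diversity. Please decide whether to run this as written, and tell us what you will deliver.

Each embryo supplies one haplotype, so miscalled heterozygotes are not a concern, and admixture and inversions have been dealt with. Choosing extreme lines makes their mean exceed the population's, but that is legitimate for describing the founders, provided the differences are real.

The first loss comes at mapping and calling. Reads matching the reference align easily, whereas reads carrying several differences align less well. A variant site is therefore more likely than an invariant one to be masked in some line, especially a shallow one. Indel flanks also tend to lie in variable sequence. Within one genome, all this costs at most 3%.

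Requiring a call in all 110 then lets a failure in any line remove that position for everyone. If failures coincide, about 97% survives, while independent failures at 3% would leave under 4%. The truth will lie between, and even the low figure leaves millions of sites, so quantity is not the difficulty. Composition is. For illustration, failure rates per line of 0.2% at invariant sites and 1% at polymorphic sites would retain 80% and 33% respectively, more than halving apparent diversity. Including invariant positions does not repair this, since they are the ones preferentially kept. The real size is unknown, but a downward bias is likely, and high individual coverage does not exclude it.

The surviving differences finally enter the ranking. Unrelated flies from one large population should be nearly equidistant, so modest effects of depth or calling error could decide which twelve come first.

The analysis should therefore not run as written. Each pair will be compared over all positions called in both lines, including invariant ones, which retains at least 94% of accessible sequence and stops losses compounding. Before selection, each line's mean distance will be plotted against depth, and if a trend is large enough to reorder candidates, genomes will be recalled at a common depth. The core will deliver the distance matrix with its denominators, twelve founders, and their mean distance beside the panel mean.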